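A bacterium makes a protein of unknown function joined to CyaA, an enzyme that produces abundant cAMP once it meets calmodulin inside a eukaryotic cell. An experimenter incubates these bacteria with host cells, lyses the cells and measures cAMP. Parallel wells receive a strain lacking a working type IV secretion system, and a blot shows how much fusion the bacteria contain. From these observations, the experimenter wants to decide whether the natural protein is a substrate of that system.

Roughly, cAMP = background + amount expressed × fraction delivered × cAMP yield per delivered molecule.

A blot measures only the amount expressed. The fraction delivered belongs to the whole fusion, in which CyaA might obstruct a signal, folding or chaperone binding. Even though signals are usually C-terminal, that fraction is sometimes substantial only with C-terminal CyaA, and proteins sharing a domain can behave oppositely.

It follows that one negative fusion is inconclusive, however abundant. Therefore, test each candidate with CyaA at each end separately, and accept either construct that reproducibly exceeds background and drops clearly in the mutant.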